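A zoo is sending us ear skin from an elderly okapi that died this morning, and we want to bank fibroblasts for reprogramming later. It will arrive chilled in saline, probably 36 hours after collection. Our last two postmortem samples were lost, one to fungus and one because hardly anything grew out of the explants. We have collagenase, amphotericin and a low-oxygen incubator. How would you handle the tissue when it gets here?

Process it on arrival, using both digestion and explants. Shave it, dip in povidone-iodine, then 70% ethanol for 30 seconds, and wash three times in antibiotic PBS. Trim off edges, epidermis and cartilage. Freeze some small pieces in 10% DMSO as insurance.

Mince the rest and digest most in 1 mg/ml collagenase in complete medium at 37°C for 4 to 16 hours, until loosened, since old cells migrate poorly. Wash and plate densely, fragments included, on gelatin. Anchor the undigested pieces under coverslips.

Use DMEM with 20% FBS, 5 ng/ml FGF2, pen/strep and amphotericin at 3 to 5% oxygen. Drop amphotericin from 2.5 to 0.25 µg/ml after three days, as it slows growth. Keep several separately fed flasks to contain fungus, allow four weeks, and bank by passage 3.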